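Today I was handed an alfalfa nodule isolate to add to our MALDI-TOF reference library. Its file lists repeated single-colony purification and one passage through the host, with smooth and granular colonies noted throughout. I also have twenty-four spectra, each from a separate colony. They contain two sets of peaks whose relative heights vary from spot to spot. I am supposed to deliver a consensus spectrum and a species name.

Before I average anything, what does each spot represent? It represents a colony, and I don't know that any colony began as one cell. Two adhering organisms in shifting proportions could give these peaks. The plant passage doesn't reassure me, since they could have shared the nodule. A blended reference would then mislead every later search.

So I need to pull the cells apart first. I'll suspend one colony in buffer with sodium deoxycholate and hold it on the vortexer at full speed for five minutes. The evidence behind this is sparse and fixes no dose, so I'll try a few dilute ones plus a detergent-free control. Both types must survive, or a uniform plate would fool me.

I'll leave the dilution plates at least a week, then subculture several of each type to see whether they breed true. I also want BOX-PCR and 16S, because matching species calls could hide different strains. Stable, genetically distinct lines will get new spectra and separate entries. If matching lines still throw both textures, I'll consider dimorphism. For now, I'm marking purity unresolved.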